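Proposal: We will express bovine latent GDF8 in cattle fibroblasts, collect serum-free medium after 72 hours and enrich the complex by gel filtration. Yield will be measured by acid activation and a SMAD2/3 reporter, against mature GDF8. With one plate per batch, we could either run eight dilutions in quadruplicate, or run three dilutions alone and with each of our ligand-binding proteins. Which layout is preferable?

Review: The assay puts a mixture in front of a detector that responds to several things. Whenever such a response is assigned to one component, that component inherits the others' contributions, and replication only makes the excess more precise. Spectroscopists meet this when they equate a fading N–H band with hydrogen bonding. In certain light-oxidized amides, radicals also deplete the band, probably by associating with neutral molecules, so bonding comes out too high.

Here the extra contributors would be fibroblast proteins that survive gel filtration. Mock HEK293T preparations can signal after acid, possibly through latent TGFβ. Your cells need their own test, but if they behave similarly, you will overstate yield. Such activity could be absent before acid and titrate neatly along your standard curve, even over eight dilutions.

Take the second layout, using GASP1 at 100 nM, since follistatin is less selective. Verify that it silences a comparable dose of mature GDF8. Convert non-saturating responses into concentrations, and count only what GASP1 removes. Give the spare wells to identically purified empty-vector medium, held like the sample at pH 2.5 for an hour and neutralized. It should match the unblocked remainder. Please also budget for an acid-free confirmation on reporter cells expressing TLL2, a protease that activates GDF8.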